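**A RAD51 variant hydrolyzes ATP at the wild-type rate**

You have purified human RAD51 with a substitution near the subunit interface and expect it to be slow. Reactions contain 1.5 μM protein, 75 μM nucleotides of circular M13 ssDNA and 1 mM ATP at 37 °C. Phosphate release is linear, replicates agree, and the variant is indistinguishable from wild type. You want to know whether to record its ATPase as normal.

Retest with less DNA first. Wild-type activity peaks and then falls as ssDNA increases, so your 50 nucleotides per protomer could conceal a nearly twofold defect. Compare both proteins at 3 nucleotides per protomer, here 4.5 μM nucleotides. Then titrate each through 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, keeping protein and ATP fixed. A lower peak at the same ratio suggests slower turnover, whereas a peak requiring more DNA suggests impaired binding or assembly. Accept matching rates only with wild type near its own peak.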